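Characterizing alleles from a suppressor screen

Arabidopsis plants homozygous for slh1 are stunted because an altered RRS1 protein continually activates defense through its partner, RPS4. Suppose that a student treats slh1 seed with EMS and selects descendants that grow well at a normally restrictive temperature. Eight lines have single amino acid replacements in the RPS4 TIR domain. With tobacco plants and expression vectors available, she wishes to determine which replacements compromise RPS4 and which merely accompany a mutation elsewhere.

Each replacement should be examined twice, once in full-length RPS4 and once in residues 1–250 fused to a C-terminal GFP. The short protein triggers cell death unaided. Rebuilding only the complete pair seems more natural, but it can leave a sizable minority of defects unseen, perhaps a third. That estimate rests on very little evidence. Abundant protein may compensate for weak signaling, or the intact complex may work differently from the fragment.

The student first agroinfiltrates each fragment alone into Nicotiana tabacum. Every leaf also receives the wild-type fragment and free GFP, and she scores death about three days later. Next she tests each full-length protein in two mixtures, one with RRS1-SLH1 and the other with RRS1 and AvrRps4. Wild-type RRS1 must stay out of the first because it suppresses autoactivity. Further effectors are no substitute for the fragment, as a hidden defect can remain hidden under several triggers. Before the tissue collapses, she samples both formats for immunoblots.

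Interpretation follows one rule: a normally accumulating variant is impaired if it reproducibly causes less death in either format. Loss in both makes the strongest case. Loss in the fragment alone indicates a TIR signaling defect that the full-length transient assay cannot see. Only a variant that stays active in both is a candidate passenger.

Crosses resolve the last two classes. Because slh1 is recessive, she crosses each such line to an rrs1 knockout and to an rrs1 rps4 double knockout. If the RPS4 change causes suppression, the functional RPS4 supplied in the first cross restores stunting and defense expression, while progeny of the second remain healthy. This check matters because the fragment might respond to changes that the plant tolerates. A known neutral replacement, tested alongside the others, helps to assess that possibility.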